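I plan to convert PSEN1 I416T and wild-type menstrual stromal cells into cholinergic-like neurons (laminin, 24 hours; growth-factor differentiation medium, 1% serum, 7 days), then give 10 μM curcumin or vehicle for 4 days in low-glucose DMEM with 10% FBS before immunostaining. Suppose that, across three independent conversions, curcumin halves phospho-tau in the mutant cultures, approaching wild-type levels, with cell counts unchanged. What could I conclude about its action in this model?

Growth-factor conversion gives stromal cells cholinergic-like features while preserving the donor's genotype, so the mutant cells carry PSEN1 I416T throughout. The subsequent four days provide a window in which tau phosphorylation can be compared with and without drug.

Returning the cells to 10% serum without differentiation factors could let some drift towards a stromal state. For that to explain your result, though, the drift would have to be greater with curcumin, because the vehicle cultures spend the same time in the same medium. Your supposed result also has the mutant vehicle cultures retaining elevated phospho-tau at the endpoint, so the phenotype you want to treat has survived the switch. Unchanged counts argue against either cell killing or differential overgrowth by reverted cells. The medium is therefore an unlikely explanation for a halving, and it does not undermine the comparison.

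You could conclude that 10 μM curcumin for four days reproducibly lowers the excess phospho-tau in these PSEN1 I416T cholinergic-like cultures to near wild-type levels, without net cell loss. Three conversions establish repeatability for the donor lines used. The result describes what curcumin does in this model and leaves the mechanism open, since reduced kinase activity, increased dephosphorylation and lower tau abundance could each produce it. Measuring total tau alongside phospho-tau would be the natural next step towards distinguishing them.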